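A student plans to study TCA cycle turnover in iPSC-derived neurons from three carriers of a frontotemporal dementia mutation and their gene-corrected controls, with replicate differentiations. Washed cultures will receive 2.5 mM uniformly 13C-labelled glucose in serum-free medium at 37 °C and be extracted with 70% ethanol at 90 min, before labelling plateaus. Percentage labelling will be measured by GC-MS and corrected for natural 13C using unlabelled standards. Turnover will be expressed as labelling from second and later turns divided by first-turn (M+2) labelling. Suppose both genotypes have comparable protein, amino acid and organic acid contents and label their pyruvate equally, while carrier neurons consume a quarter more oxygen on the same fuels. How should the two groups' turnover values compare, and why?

I start with what the ratio follows. Labelled acetyl-CoA joins unlabelled oxaloacetate to give M+2 intermediates, and heavier forms accumulate as labelled oxaloacetate comes round again. Before the plateau, the ratio therefore rises with the number of turns completed, which depends on flux relative to pool size.

That makes me wonder whether smaller pools in carrier neurons could label faster and mimic greater flux. They would need to be roughly a fifth smaller to imitate a 25% increase. But organic acid and amino acid contents are comparable, which covers the large glutamate and aspartate pools that exchange with the cycle, so I can set that aside. Equal pyruvate labelling likewise argues against a difference in tracer supply.

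I also ask whether the extra oxygen consumption really means more cycling. Non-mitochondrial oxygen use is usually too small to explain such a rise without changing dramatically. Proton leak could contribute, but it still consumes reducing equivalents, most of which come from the cycle when glucose is oxidised. On the same fuels, increased cycle flux is much the likeliest explanation.

I therefore expect higher turnover values in the carrier neurons than in their corrected controls. More flux through similarly sized pools moves more label into second and later turns by 90 minutes, raising it relative to M+2. The increase need not be exactly 25%, because the ratio is a nonlinear index and the gap narrows as labelling approaches its plateau. It would indicate faster oxidative cycling, without necessarily implying greater ATP production.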